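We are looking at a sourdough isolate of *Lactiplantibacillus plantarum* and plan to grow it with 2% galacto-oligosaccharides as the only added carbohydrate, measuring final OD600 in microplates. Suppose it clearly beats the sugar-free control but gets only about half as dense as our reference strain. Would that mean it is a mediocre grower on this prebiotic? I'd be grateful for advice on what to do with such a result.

Test both strains over a range of concentrations before calling either mediocre. Use 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2%, holding the base medium at the same strength. Incubate for 72 hours, resuspend, and measure OD and pH.

Your supposed result would show that the isolate grows on the preparation and trails the reference at 2%. It would leave open how dense it can get. Final OD sometimes falls as oligosaccharide concentration rises: *Bifidobacterium infantis* ATCC 15697 in modified MRS reaches nearly twice the OD on 0.4–0.8% 2′-fucosyllactose that it does on 2%. For your organism and sugar, that is a possibility to check.

If your curve does turn downward, look at pH before blaming lactic acid. Repeat with more buffer if the low-OD wells are more acidic. If they aren't, acidification alone is an unlikely explanation.

Then compare the strains near their respective peaks, giving the concentration for each OD. Call the isolate mediocre only if it still lags well behind there.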